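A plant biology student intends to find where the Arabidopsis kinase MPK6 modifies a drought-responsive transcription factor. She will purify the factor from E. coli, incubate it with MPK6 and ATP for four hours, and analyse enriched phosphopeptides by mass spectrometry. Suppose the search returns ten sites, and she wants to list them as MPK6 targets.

**Why is her list premature?** Bacterially produced substrates can show sites without kinase, as α-synuclein intermittently does. Labs obtain differing results, so her protein needs its own check.

**What would produce such sites?** Host phosphorylation, a contaminating kinase, carryover and misassignment are all contenders, with no clear favourite.

**What should she do?** She should process at least three ATP-only reactions identically alongside three with MPK6. If controls show sites, she should first try crediting only those whose normalised peak areas rise beyond replicate scatter, keeping the others as possibilities.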